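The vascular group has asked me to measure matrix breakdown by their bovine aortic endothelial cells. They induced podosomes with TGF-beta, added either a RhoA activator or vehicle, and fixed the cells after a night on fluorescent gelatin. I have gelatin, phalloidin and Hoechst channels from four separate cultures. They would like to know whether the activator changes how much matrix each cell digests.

A dark pixel tells me only that labeled gelatin is missing, and either enzymes or force could have removed it. RhoA drives contraction, so treated cells might peel up a layer that holds perfectly well under vehicle. A plain threshold would credit that to proteases, and a real drop could come out as no change or a rise.

The important work therefore comes before any processing.

1. I'll open raw gelatin beside phalloidin for both treatments. If there are no folds or rips anywhere, ordinary thresholding will do.
2. Otherwise I'll fix my rules and score coded files. Dots, rings or patches without bright borders, near podosomes, are digestion. Clean-edged openings next to bright, rumpled material are suspected tears, particularly near thick stress fibers. An empty patch away from a cell isn't automatically a digestion trail.
3. I'll draw around tears and folds and withhold them from both background estimation and the degradation mask. An area cutoff would wrongly discard merged digestion.
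4. I'll choose one threshold from intact coating and unmistakable digestion. Each coverslip's value is digested area in scorable regions divided by nuclei in those regions.
5. I'll add the percentage of cells with podosomes over dark spots, because the number of active cells and the amount they digest can change independently.
6. I'll tabulate torn area and the fraction of cells excluded per treatment. Since I may be discarding the strongest responders, I'll compare results with and without exclusion across the four cultures. If the two kinds of loss are inseparable, I'll call that treatment unquantifiable.

The evidence for tearing is qualitative, and these rules aren't validated for endothelium. To test doubtful gaps, I'll ask for GM6001 coverslips, where digestion should mostly vanish and rips remain. Cortactin staining would help confirm podosomes. If ripping dominates, we should pilot a shorter incubation or stronger crosslinking in both groups.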